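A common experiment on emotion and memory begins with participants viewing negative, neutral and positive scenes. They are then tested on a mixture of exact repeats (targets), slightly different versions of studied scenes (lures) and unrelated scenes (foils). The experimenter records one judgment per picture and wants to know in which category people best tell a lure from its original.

Give participants three answers: "old," "similar" and "new." For each person and category, score discrimination as P(similar | lure) − P(similar | foil), using that category's own foils. With only old and new available, a person who notices the change and a person who never retrieves the original both answer "new," so forgetting earns credit. Keep "similar" and "new" apart when scoring. Report P(new | lure) − P(new | target) only for comparison with earlier work, because the two indices can rank emotional and neutral scenes in opposite orders.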